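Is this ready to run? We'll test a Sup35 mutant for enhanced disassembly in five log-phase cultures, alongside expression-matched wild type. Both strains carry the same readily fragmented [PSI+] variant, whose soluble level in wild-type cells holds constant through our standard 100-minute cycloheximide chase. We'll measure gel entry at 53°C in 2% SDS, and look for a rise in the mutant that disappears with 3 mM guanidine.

People often worry that a strain difference is really a difference between prion variants, but yours share one.

I did pause over asking a pool to grow when it also has an outflow. That criterion fails if the pool would otherwise shrink, since added input is first spent making up the deficit. It happens in weak [PSI+], where aggregates capture monomer faster than they release it after translation stops. An effective mutant there can look perfectly flat, and shows up only against the falling wild type.

Your variant has no such deficit under these conditions. Its wild-type after/before ratio is 1, so exceeding the wild type and showing a rise are the same test.

Go ahead as written. Divide each culture's final soluble signal by its initial one, and test for an increase. A statistically supported rise that is absent from wild type and abolished by guanidine indicates enhanced, Hsp104-dependent resolubilization.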